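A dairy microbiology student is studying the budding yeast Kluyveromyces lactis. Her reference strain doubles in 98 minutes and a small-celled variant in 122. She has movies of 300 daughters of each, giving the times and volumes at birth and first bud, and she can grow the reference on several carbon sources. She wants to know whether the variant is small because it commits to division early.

**1. The usual comparison is volume added before budding. What is wrong with it?**

It mixes speed with time, because log gain is growth rate multiplied by G1 duration. In Saccharomyces cerevisiae doubling in 86–124 minutes, daughters of one birth size keep nearly the same duration, so slower ones just add less. If that holds here, the variant loses about a fifth of its log gain without any regulatory change, enough to imitate a missing inhibitor or obscure a delay.

**2. What must she establish for this species?**

She cannot assume that the timing rule transfers. She should film the reference on carbon sources covering both doubling times and plot G1 duration against birth volume. Only if those curves coincide should she treat timing as independent of growth.

**3. If they do, what should she calculate?**

She should score G1 minutes, using daughters born at least 100 minutes before recording stops. She divides the overlap of the strains' central 80% of birth volumes into ten equal-width groups and averages the variant-minus-reference median durations. A negative value outside reference replicate variation supports early exit, although budding alone cannot distinguish earlier commitment from faster bud emergence.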